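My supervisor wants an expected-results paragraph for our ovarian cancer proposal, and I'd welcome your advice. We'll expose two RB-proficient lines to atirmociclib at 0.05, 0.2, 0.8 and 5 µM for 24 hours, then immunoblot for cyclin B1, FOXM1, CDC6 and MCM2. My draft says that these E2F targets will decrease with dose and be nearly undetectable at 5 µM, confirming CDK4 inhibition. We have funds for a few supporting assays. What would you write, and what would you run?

Predict the deepest suppression at intermediate doses, with partial recovery of several proteins at 5 µM. Those bands will probably remain below vehicle, but I would not promise that they vanish. Your draft assumes that cells stop in G1 at every dose. If the highest dose also stops cells in G2/M, the lysate will regain cyclin B1 and FOXM1 without any return of proliferation. CDC6 and MCM2 need not behave the same way.

First, justify the prediction with the full CDK profile, ideally taken from a single platform. Atirmociclib has a Ki of roughly 1 nM against CDK4. It is about 25-fold weaker against CDK6 and CDK9, 190-fold weaker against CDK2 and 330-fold weaker against CDK1, although such estimates vary.

Second, estimate what each dose can reach using IC50 = Ki × (1 + [ATP]/Km). Cellular ATP and serum binding push the requirements upward, so this is only a guide. Still, a margin of a few hundredfold may be used up at 5 µM.

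Third, replace your widely spaced doses with a replicated twofold series. The turn could easily lie in the gap between 0.8 and 5 µM. Estimate the minimum and the rebound for each protein in each line, using a fit that is free to rise.

Fourth, spend your extra funds on DNA-content profiles, phospho-RB blots and growth measurements at those same doses. Low phospho-RB with a larger G1 peak supports the intended mechanism. An expanding G2/M peak with stronger bands and stalled growth suggests additional targets. If growth resumes, investigate escape or loss of drug instead.

Finally, add an RB-deficient line and a more selective comparator. Any dose that substantially inhibits the RB-deficient cells is unsuitable for confirming a CDK4 mechanism, so base that claim on lower concentrations.

In the proposal, call inhibition of other CDKs a hypothesis. Its support is correlative, and nobody has pinned down the kinase involved.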